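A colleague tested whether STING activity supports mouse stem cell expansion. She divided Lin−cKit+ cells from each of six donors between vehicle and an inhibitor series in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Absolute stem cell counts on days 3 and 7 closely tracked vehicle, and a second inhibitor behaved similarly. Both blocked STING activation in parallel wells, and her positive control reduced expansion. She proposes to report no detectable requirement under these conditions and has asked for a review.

Her interpretation is reasonable, and she can proceed with the standard paired analysis.

A negative result for an interferon-linked pathway deserves suspicion when it comes from an albumin-containing medium such as SFEM. Cells there differentiate rapidly and secrete inflammatory cytokines, which may stand in for the blocked signal even at high inhibitor doses. Albumin may also bind the drug. Her recipe contains no albumin, however. It is already the low-inflammation polyvinyl alcohol medium in which a doubtful result would be retested, so her claim needs neither a second medium nor a cytokine rescue experiment.

She should finish the work as follows.

1. Apply identical Lin−Sca-1+cKit+CD150+CD48− gates to all samples, and keep absolute cell number as the endpoint. Percentages also move when other populations change.
2. Average replicate wells within each donor, so that the mouse is the unit of analysis.
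3. For each compound, dose and day, calculate R = treated count / vehicle count from the same donor.
4. Find the mean of log(R) and its 95% confidence interval across donors, then convert these back to ratios. The lower limit shows how large a loss remains compatible with her data.
5. Display the target inhibition and positive control beside the counts. They establish that the compounds worked and that the assay could register reduced expansion. Agreement between the two inhibitors adds confidence.
6. End the titration here. Once the target is blocked, higher concentrations mainly invite off-target toxicity.

Provided the intervals exclude a loss that would matter biologically, she can write that STING inhibition did not appreciably reduce phenotypic stem cell expansion over seven days in this medium. That statement does not cover repopulating function, which would require transplantation, or dormant stem cells in the animal. Her proposed conclusion stays within those limits, and I would approve it.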